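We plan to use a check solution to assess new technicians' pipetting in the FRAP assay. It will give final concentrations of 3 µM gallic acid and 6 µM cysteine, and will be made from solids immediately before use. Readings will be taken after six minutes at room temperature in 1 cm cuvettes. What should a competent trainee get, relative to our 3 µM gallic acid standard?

Deterioration in storage is the obvious worry for a check solution, but yours is never stored.

What concerns me is assigning a mixture its target from a pure standard. This presumes that ingredients ignore one another while the signal develops. If they react together, even a feeble responder can change the result greatly.

Cysteine is such a responder, so a target near the standard would fail your most accurate trainees. Expect roughly twice that reading, or 1.7–2.0 times the two separate readings added together. Other phenols differ, with caffeic acid reaching nearly fivefold. Regeneration of the phenol might contribute, although budgeting an electron or two per cysteine tends to set the target too low.

The surplus is a bias of FRAP, so don't grade anyone against a calculated value. Mercury(II) can mask the thiol, but is needlessly toxic for a pipetting exercise. Either omit the cysteine or move the exercise to CUPRAC, read at 450 nm after 30 minutes, where the mixture should fall within about 5% of its summed components.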